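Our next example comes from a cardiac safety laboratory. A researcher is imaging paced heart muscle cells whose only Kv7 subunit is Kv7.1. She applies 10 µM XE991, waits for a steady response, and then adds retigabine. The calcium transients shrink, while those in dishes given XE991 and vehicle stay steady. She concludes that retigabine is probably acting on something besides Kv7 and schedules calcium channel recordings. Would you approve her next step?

We usually blame another target when an opener works despite a blocker, and that reasoning fails if the block is partial. Kv7.5-containing channels retain about half their current in 10 µM XE991, so retigabine can lift them above baseline, whereas Kv7.4 hardly rebounds. Always ask which subunit is present and how completely it is inhibited.

Her cells have only Kv7.1, which is sensitive to XE991 and which retigabine cannot activate. Rescue cannot explain her result, so approve the recordings. Experience with these drugs varies between laboratories, so check the block while patching.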